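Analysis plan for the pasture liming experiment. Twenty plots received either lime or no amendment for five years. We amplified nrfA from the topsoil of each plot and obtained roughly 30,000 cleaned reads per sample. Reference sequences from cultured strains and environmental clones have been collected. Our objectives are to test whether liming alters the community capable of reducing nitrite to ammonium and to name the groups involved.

**References.** Host lineages alone would leave many OTUs unresolved beyond Bacteria, because closely related nrfA genes occur in different phyla and draw competing votes. Our central step will be to encode gene clades in the taxonomy. Each copy will receive a published clade, by protein-tree placement where necessary, or be marked unassigned. Clones within clades will be retained with padded ranks. All ranks will carry the prefix, in the format `CladeX_Bacteria;CladeX_Phylum;CladeX_Class;CladeX_Order;CladeX_Family;CladeX_Genus;`, so that clade support survives disagreement about the host.

**OTUs and names.** We will use OptiClust at 97% similarity, as greedy clustering can sacrifice resolution and weaken treatment contrasts. Representatives will be named with classify.seqs at a provisional bootstrap cutoff of 50.

**Validation.** Evidence on accuracy is lacking, so held-out references will determine the final cutoff. An unprefixed copy of the database will show how assignment changes at each rank.

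**Inference.** PERMANOVA will include all OTUs and be repeated across ten rarefactions. OTUs that respond to lime will be checked on the tree and reported by clade and deepest supported taxon.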